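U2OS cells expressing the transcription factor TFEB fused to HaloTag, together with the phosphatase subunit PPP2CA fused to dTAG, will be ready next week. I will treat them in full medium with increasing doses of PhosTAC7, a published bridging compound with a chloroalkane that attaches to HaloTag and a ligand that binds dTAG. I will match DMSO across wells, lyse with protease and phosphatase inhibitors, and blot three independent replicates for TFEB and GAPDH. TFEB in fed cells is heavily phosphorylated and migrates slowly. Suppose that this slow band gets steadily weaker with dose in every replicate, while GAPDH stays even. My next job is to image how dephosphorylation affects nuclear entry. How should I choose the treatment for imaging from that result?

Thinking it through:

A weaker slow band means that less TFEB is detected at that position on the blot. We want it to mean that the same protein is still present with fewer phosphates. If so, the lost signal should reappear lower down as a faster band or smear, and the result as described does not tell us that it does.

Uneven loading or solvent effects are poor explanations, given even GAPDH, matched DMSO and three consistent replicates. Dephosphorylation after lysis is also unlikely with inhibitors present. So the compound probably is doing something to TFEB in the cells.

However, GAPDH says nothing about how much TFEB remains. Attaching a ligand to HaloTag can alter a fusion protein's stability, and forcing it into a complex could change its turnover or solubility. Dephosphorylation itself might alter its lifetime too. Protease inhibitors in the lysis buffer would not undo losses in living cells. Halving the protein and dephosphorylating half of it would weaken the slow band equally, so choosing the faintest band could mean choosing the greatest depletion.

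That would matter for imaging. If cytoplasmic TFEB were preferentially lost, the nuclear to cytoplasmic ratio would rise without any additional nuclear entry. We therefore need both the fraction that shifts and the total amount. Summing a smear is imprecise, and antibody binding can depend on phosphorylation, but fully dephosphorylating an aliquot would collapse the fusion into one comparable band.

We should not pick the treatment from the fading band alone. We would measure the faster species as a fraction of all the TFEB fusion in each lane, and check total abundance in aliquots treated with lambda phosphatase after removing the inhibitors. Then we would image at the lowest dose giving a clear shift with total TFEB preserved, using the same exposure time. Dephosphorylation is quite plausible, but protein loss is a serious enough risk that, if no faster species accumulates, none of these doses yet qualifies.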